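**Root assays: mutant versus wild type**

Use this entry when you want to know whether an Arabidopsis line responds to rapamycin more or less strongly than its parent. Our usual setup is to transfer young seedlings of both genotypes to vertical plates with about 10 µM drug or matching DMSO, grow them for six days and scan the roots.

1. Mark every tip at transfer and daily. Inhibition can disappear after a day or two, perhaps because rapamycin precipitates, so final lengths understate it.
2. Divide each day's mean treated growth by that line's mean DMSO growth on the same day. Avoid cumulative lengths, which blur recovery.
3. Plot these ratios. Evidence for fading is thin, and your medium may behave differently.
4. If ratios return towards 1, compare genotypes within one shared window before recovery, probably days 1–2, because later growth dilutes their difference. Steady inhibition permits an endpoint.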